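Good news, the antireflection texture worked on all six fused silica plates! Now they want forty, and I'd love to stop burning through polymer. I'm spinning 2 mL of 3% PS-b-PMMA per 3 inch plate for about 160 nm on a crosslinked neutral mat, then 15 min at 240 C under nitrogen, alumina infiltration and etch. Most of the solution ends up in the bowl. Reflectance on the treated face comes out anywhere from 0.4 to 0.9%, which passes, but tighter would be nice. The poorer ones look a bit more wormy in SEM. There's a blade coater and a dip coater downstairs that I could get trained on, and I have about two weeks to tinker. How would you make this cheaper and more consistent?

For forty plates, I'd keep spinning and cut the dispense to about 0.5 mL. That takes you from roughly 2.4 g of polymer to 0.6 g with a process that already passes. Spread at 500 rpm for a few seconds, ramp straight to your usual speed, and adjust to recover 160 nm. Practise on mat-coated silicon, and use one filtered, tightly capped stock throughout.

Blade coating is worth learning if more orders are likely, since it needs only about 0.1 mL per plate. Start with your 3% solution, a 100 to 200 µm gap and 10 to 20 mm/s, going faster for thicker films. Skip dip coating, which needs a large bath and coats both faces.

The worms are probably cylinders lying over or merging, most likely from variation in thickness or actual plate temperature. Spend the first week on silica coupons at 145, 160 and 175 nm, then anneal the best thickness at 230, 240 and 250 °C. Allow for silica's slow warm-up, and try 30 minutes too. If worms persist in patches, check the mat's coverage and cure. If similar patterns give different reflectances, look at infiltration and etch depth.

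If you blade coat, also try two 80 nm coats annealed together (1 to 3% in toluene, 50 µm gap, 15 to 35 mm/s), checking that the thicknesses add. PMMA cylinders can stand up better this way, apparently because each thin layer orders vertically before they join. PS cylinders may lie down instead, so compare SEM cross-sections with a single coat.

In week two, take three plates through to reflectance, then freeze the recipe. Run batches of six to eight, imaging a witness coupon before infiltration, while you can still strip and recoat.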